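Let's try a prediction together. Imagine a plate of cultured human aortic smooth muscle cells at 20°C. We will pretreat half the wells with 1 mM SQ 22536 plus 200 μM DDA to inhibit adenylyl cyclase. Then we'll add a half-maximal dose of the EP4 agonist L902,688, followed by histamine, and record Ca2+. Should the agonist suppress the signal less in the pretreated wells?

The straightforward answer is that less cAMP means less suppression. Some of you will hesitate, remembering PGE2. With PGE2 in these cells, the same inhibitors remove most of the cAMP response and reduce phosphorylation, yet the whole functional curve stays put. You may also remember that a saturating dose can hide a real loss of sensitivity.

Now look at what is going into our wells. The agonist acts through EP4, which generates less cAMP than EP2, and cyclase inhibition roughly halves sensitivity through EP4. We are also at the middle of the curve, where a shift shows clearly. Our dose will act like about half as much agonist, which corresponds to a pIC50 drop of around 0.3. You don't have to settle why PGE2 is spared to make this call.

So we proceed in the usual way. Include histamine-only controls for both pretreatments, confirm in sister wells that cAMP and phosphorylation fall, and compare the percentage suppression. Write down the straightforward prediction: the pretreated wells will show weaker suppression.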